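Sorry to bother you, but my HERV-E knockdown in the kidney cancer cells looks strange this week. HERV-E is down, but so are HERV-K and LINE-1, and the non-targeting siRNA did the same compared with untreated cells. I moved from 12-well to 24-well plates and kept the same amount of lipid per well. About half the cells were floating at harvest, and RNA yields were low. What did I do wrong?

Most likely, the cells got too much lipid, which is an easy slip. A 24-well has about half the area, so the dose per cell roughly doubled. The floating cells and matching drop with non-targeting siRNA point to toxicity, so don't interpret this run.

Halve both lipid and siRNA from your 12-well amounts. For RNAiMAX, try 1 to 1.5 µL with 10 nM siRNA in 500 µL, at 50 to 70% confluence. Include untreated, lipid-only and non-targeting wells.

If lipid alone still kills cells, reduce it further and change the medium after six hours. If only siRNA wells suffer, try 5 nM. Once controls look healthy, compare HERV-E against the non-targeting well. Your old 12-well setup is a safe fallback.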